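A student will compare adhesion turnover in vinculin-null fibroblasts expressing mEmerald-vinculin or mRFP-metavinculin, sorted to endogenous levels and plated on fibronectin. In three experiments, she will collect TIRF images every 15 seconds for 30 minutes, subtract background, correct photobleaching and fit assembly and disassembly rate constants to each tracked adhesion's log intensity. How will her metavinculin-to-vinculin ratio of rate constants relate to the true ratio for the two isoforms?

The obvious reading is that her measured ratio estimates the true ratio, since both isoforms are studied at endogenous levels in the same null background, on the same substrate.

The different tags could undo this if they changed the fitted slopes. mRFP is dimmer than mEmerald, but brightness multiplies the background-subtracted signal by a constant, which shifts log intensity without changing its slope. The same applies to the slightly different TIRF penetration depths. A dimmer signal mainly adds noise, provided adhesions remain trackable. Unequal bleaching would change slopes, slowing apparent assembly and speeding apparent disassembly, but she corrects for it, and the residual should be small beside the several-fold intensity changes that adhesions undergo within minutes. Both tags are monomeric and similar in size, so there is little reason for them to perturb the proteins differently.

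The obvious reading holds. Her ratios for assembly and disassembly should approximate the true ones within experimental error, so a measured ratio of 0.5 would mean that metavinculin adhesions really change about half as fast.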